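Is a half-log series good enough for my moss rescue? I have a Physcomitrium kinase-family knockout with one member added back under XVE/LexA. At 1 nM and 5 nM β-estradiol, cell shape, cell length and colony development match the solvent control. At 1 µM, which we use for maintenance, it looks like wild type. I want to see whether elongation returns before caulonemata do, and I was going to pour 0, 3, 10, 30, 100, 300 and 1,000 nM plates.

Best answer: Yes, pour the series you have planned.

A series like yours goes wrong when the line is so responsive that rescue is nearly complete by 1 nM. That can happen with XVE/LexA in moss, and then all the informative states sit below the first treated plate. Such a line needs closely spaced doses from 0.02 to 1 nM.

Your colonies still look null at both 1 and 5 nM, including at the level of cell shape, and they are rescued at 1 µM. Your transitions are therefore bracketed between 5 nM and 1 µM, which your plates cover. Subnanomolar plates would just give you more null colonies. Lines differ widely in how much inducer they need, so your maintenance dose is no cause for concern.

Keep the solvent equal throughout and run wild type alongside. Score subapical cell length and caulonema frequency after five days, and record the lowest dose that restores each. If both return on the same plate, fill in the interval beneath it with steps of twofold or less.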